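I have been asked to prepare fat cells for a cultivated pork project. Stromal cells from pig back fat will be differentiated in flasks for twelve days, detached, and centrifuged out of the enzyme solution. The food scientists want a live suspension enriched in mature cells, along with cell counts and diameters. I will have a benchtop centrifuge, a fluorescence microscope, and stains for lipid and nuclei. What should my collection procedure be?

Before I discard anything, I need to spin a small sample and find the adipocytes. Skimming the top is tempting because adipocytes from tissue float, but cultured ones vary. Human marrow stromal cultures yield floating adipocytes, whereas mouse OP9 cultures induced for six days put even their large ones in the pellet. Nobody knows why, and neither tells me what my pig cells will do.

I will hold back a well-mixed, unspun aliquot and spin the test sample at our usual settings. Then I will search the surface, supernatant and pellet for lipid-rich cells with a nucleus, so that I don't count free oil. Comparing counts and sizes with the aliquot will show what I am losing. I will judge maturity from diameter and droplet appearance together, since small cells can stain for lipid too.

A floating layer can be purified by collecting and washing it, although I can't assume it holds every adipocyte. Pelleted adipocytes would need sorting by size. For that I prefer deterministic lateral displacement, in which micropillars deflect large cells. Rough OP9 estimates put large-cell losses below a tenth in a suitable array, against about half in a fluorescence sorter with a 100 µm nozzle at 10 psi.

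I would have to calibrate the chip with pig cells. The OP9 design has a fabricated 42 µm gap and a one-fifteenth row shift for a 19 µm cutoff, and takes stirred, filtered cells in medium with 16% Optiprep. I should allow for custom fabrication, a modest viability decline over three hours, and roughly fortyfold dilution. A gentle spin reconcentrates OP9, but I would repeat my check in the new medium.

So I will book the test spin first. If the adipocytes rise, I will harvest and wash them. If they sink, I will keep and sort the pellet, and if they split, I will keep both.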